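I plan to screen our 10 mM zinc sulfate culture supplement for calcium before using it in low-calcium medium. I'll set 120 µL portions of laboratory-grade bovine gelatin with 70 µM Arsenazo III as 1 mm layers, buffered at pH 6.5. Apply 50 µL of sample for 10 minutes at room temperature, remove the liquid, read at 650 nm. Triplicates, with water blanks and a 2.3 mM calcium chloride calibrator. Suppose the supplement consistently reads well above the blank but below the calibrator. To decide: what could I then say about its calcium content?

I could say nothing reliable about its calcium content, not even that calcium is present. Arsenazo III also binds zinc at pH 6.5, giving absorbance at 650 nm. That hardly matters in plasma, with roughly 15 µM zinc, but this supplement contains 10 mM, about 140 times the dye concentration. Zinc alone could produce the whole signal, and water blanks won't correct for it. Nor is 2.3 mM a safe upper limit, since zinc could occupy the dye and mask calcium's stronger colour.

Measure the stock by ICP-OES or atomic absorption with zinc-matched standards, then use its dilution into the medium to decide whether the calcium matters.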